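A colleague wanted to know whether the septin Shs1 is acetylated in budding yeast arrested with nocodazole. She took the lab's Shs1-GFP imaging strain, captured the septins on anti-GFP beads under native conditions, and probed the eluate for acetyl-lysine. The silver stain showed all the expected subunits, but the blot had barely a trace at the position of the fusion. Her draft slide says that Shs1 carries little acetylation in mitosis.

Repeat the pulldown from a Cdc11-GFP strain, leaving Shs1 untagged. GFP on the C terminus of Shs1 greatly reduces its detectable acetylation even when the septins assemble normally, so the faint band may say little about mitosis. Even a small epitope appears to interfere. Keep the washes native so that Cdc11 brings Shs1 along, separate Shs1 from Cdc3 on a 7.5% gel, and divide its acetyl-lysine signal by the amount of Shs1 recovered. The size of the effect is only roughly known, so run the original strain alongside before revising the slide.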